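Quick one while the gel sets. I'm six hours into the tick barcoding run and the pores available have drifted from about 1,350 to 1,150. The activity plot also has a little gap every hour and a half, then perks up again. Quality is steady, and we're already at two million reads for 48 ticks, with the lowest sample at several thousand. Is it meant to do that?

Yes, that's a healthy run. The gaps are pore scans, which MinKNOW runs every 90 minutes by default. It pauses sequencing to pick the best available pores, hence the bump afterwards. Losing about 15% of your pores over six hours is ordinary wear.

You can also stop now if you want one barcode per tick. A few hundred good reads usually give a solid consensus, and your weakest sample has several thousand. Just check that those are mostly the expected length, and let any remaining basecalling finish.

With that many pores left, the flow cell is worth reusing. Wash it, add storage buffer and keep it in the fridge, then use different barcodes next time so any carryover is easy to spot.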